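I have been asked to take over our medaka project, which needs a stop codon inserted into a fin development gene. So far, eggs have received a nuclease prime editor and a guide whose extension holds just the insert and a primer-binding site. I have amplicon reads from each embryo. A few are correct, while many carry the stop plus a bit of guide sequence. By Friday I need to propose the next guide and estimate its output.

Most people would block scaffold copying with an abasic spacer and count the scaffold-bearing reads as future successes. That spacer helps in human cells, but in zebrafish embryos it removes faulty products without detectably adding exact ones. I will therefore forecast no gain from it. My proposal is a pegRNA with roughly 13 nt of homology, which gives zebrafish several times more exact insertions. Medaka may differ, so I will sequence about ten embryos per design and compare exact reads over all reads. Dividing by edited reads would reward merely losing mistakes.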